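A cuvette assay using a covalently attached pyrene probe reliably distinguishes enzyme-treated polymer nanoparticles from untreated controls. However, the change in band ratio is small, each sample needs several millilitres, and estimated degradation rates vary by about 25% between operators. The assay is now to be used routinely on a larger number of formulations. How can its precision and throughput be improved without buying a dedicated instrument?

I'd move to a small-volume, fixed-protocol assay with a shared reference batch, and tackle the operator variation first. Have two or three people measure the same digest and analyse the same data file, then run their own digests. That shows whether the 25% comes from reading, fitting or preparation.

These are the changes I'd make, in order:

- Standardise the digest. Use single-use enzyme aliquots checked for activity, a fixed particle concentration, prewarmed buffer and a defined mixing step. Hold the temperature within about 0.5 °C, since it affects both rate and ratio.
- Automate the analysis. One script should subtract blanks, integrate fixed band windows and fit the same early portion of each curve. Check a full time course first. In end-labelled poly(ester amide) particles, I3/I1 can rise about 10%, peak before digestion is complete and partly fall back, so one reading can mean early or late degradation. If yours peaks, follow the change from the intact baseline and rank formulations by time to the peak.
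- Use a 50 to 150 µL quartz microcuvette, checking that its window height matches the beam. Run digests in parallel in a heating block with staggered starts.
- Record just the two bands and a background point, spending the time saved on longer integration. Start with emission slits around 1 to 2 nm, opening them up to 5 nm if the bands stay resolved. Widen the excitation slit if bleaching allows, and keep absorbance below 0.1.
- Include untreated particles for each formulation and the reference batch in every run. Report rates relative to that reference, using three independent digests.

If you can borrow a monochromator plate reader, black 96-well plates at 100 to 200 µL will give the largest gain in throughput. Many readers have bandwidths too broad to resolve the vibronic bands, so try treated and untreated samples first. The excimer to monomer ratio suits a reader better, provided your particles show an excimer band near 480 nm that changes on digestion.

If the signal remains too small, screen by turbidity loss or by acid release with a pH indicator in weak buffer, keeping pyrene for confirmation. Before switching, compare old and new methods on fast, medium and slow formulations, aiming for about 10% variation between operators. Measure a fully digested endpoint for each formulation too, to establish its direction and range of response. Don't convert the ratio to percent degraded, since equal ratio changes needn't mean equal degradation.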